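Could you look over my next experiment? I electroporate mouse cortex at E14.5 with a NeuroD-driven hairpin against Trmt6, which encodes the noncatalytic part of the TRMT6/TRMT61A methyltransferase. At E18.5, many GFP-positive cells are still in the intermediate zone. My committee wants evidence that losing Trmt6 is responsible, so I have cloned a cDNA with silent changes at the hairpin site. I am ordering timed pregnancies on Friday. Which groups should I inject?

A subunit of an obligate complex restores function only to the extent that it finds its partner. Your neurons may have too little spare TRMT61A to assemble with plasmid-made TRMT6, even though you are not silencing Trmt61a. Your cDNA could therefore fail with a perfectly specific hairpin, so clone Trmt61a before ordering animals.

Start in cultured cells. Express TRMT6 with and without TRMT61A, and compare total lysate with the cleared supernatant. If TRMT6 aggregates alone or the partner stabilizes it, take that as a warning.

Then inject these five groups, equalizing DNA with empty vector:

- The first receives the non-targeting hairpin.
- The second receives your hairpin and empty vector.
- The third receives your hairpin and resistant TRMT6.
- The fourth receives your hairpin and TRMT61A.
- **The fifth receives your hairpin and both cDNAs, and it is the rescue you must not skip.**

Drive both cDNAs from NeuroD so that they appear together. Also give TRMT61A, and the pair, to embryos without knockdown, in case extra protein itself moves cells. Holding TRMT61A constant, try closely spaced TRMT6 concentrations and adopt the lowest that restores positioning fully.

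Keep your E18.5 harvest, because delayed neurons may catch up after birth. Judge each rescue against both of the first two groups. If only the fifth recovers, you have evidence for a specific, partner-dependent defect, and the third group's failure does not count against it. Check that silencing Trmt61a stalls cells similarly.

Once that works, substituting inactive TRMT61A will tell you whether methylation is needed. Leave any TRMT6 variants until last, keep the partner present, match protein levels, and measure their solubility and activity separately.

The evidence for this design is narrow and comes from another complex. TRMT6 may rescue unaided, and your third group will tell you.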